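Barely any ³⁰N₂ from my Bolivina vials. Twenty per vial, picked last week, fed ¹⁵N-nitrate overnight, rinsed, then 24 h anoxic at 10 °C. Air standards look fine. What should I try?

My best bet is that the label was diluted by nitrate the forams already held. Bolivina can store hundreds of picomoles or more per cell, and one night may replace little of it. If the pool reached 10% ¹⁵N, only 1% of the N₂ would be mass 30, with 18% at mass 29 and the rest hidden at 28.

Check your existing traces for excess ²⁹N₂ first. If it is there, and R is excess 30 divided by excess 29, the pool's labelled fraction is about 2R/(1 + 2R). Divide total excess ¹⁵N in N₂ by that fraction to estimate nitrogen denitrified. Next time, feed for several days and measure nitrate content and enrichment in a rinsed subset.

If 29 is flat too, consider these in order:

- The cells may be dead or inactive after a week. Colour is unreliable, so use fresh specimens, kept cold, that move or gather sediment overnight.
- The signal may be too small. Twenty healthy cells might make only around 1 nmol of N₂ a day, and air standards don't establish sensitivity at mass 30. Use 50 to 100 cells in about 1 mL with a small helium headspace, and check detection with a denitrifying slurry given a few nanomoles of ¹⁵N-nitrate.
- Oxygen may be getting in and suppressing denitrification. Degas the septa under helium for several days and put an oxygen sensor spot in a spare vial.

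For the next run, stop triplicate vials with zinc chloride at 0, 12, 24 and 48 hours, with blanks of final rinse water. Include a set with 50 µM ¹⁵N-nitrate left in the medium, where a stronger signal would point to poor loading. If labelling stays weak, acetylene inhibition with an N₂O microsensor gives a rate regardless of enrichment.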